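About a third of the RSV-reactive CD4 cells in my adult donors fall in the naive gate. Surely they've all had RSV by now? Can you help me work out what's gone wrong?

Yes, they've all had RSV, and truly naive RSV-specific cells are too rare to explain a third of the response. Most likely you're phenotyping background along with the real responders.

- Background matters most when responses are small. Compare the frequency of activated naive cells, out of total CD4, in the RSV and blank wells. If they match, subtract within each subset and tighten your double-positive gate.

- The naive gate may include memory cells. CD45RA alone also captures effector cells that re-express it, and adding CCR7 still leaves stem cell memory cells. Add CD95 and CD27, with a fluorescence-minus-one control for CD95, which true naive cells largely lack.

- Bystander activation can raise CD69 on naive cells, particularly with virus or lysate. Use peptide pools at 1 µg/mL per peptide for six hours, and require CD154, with CD40 blockade for surface staining. Overnight CD154 alone is noisy in some labs, so if that was your readout, check whether the naive cells also make IL-2, TNF or IFN-γ.

Check the blanks first, then overlay the responders on total CD4 cells in a CD45RA/CCR7 plot. Cells hugging the boundary suggest gate placement, while dimly activated cells in the middle of the naive cloud suggest noise. Before quoting subset percentages, aim for at least 50 responding events and a response that is significantly above the blank and at least three times as high.

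If the population survives subtraction and is CD95 positive, it may be real stem cell memory and nothing has gone wrong. Sorting, expanding and restimulating those cells would confirm their specificity.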